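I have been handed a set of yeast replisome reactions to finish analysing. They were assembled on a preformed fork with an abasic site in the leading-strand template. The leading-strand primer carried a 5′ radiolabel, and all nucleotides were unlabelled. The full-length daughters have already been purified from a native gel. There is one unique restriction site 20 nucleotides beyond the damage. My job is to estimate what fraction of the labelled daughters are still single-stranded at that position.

My first question is what else could survive this digest and be counted. When replication products are labelled throughout, lagging-strand daughters can resist a cut this close to a lesion and inflate the signal. In that case I would want sites staggered out to roughly 85 nucleotides, and a denaturing dimension to identify the survivors' nascent strands.

Here, though, the only label is on the leading-strand primer. Lagging-strand daughters contain none, so they contribute nothing to the image whether they are cut or not. The existing site will do, and cutting farther out would only discard shorter gaps that I have been asked to count.

I will digest one aliquot, mock-digest another, and run both on a native gel. After subtracting background, I will divide the uncut signal by the sum of uncut and cut signals. Products from undamaged template, digested alongside, will show whether cleavage is complete. I will report the fraction resistant at that position, without claiming that it gives the length of the gap.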